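Anyone measuring how soap-like compounds displace a fluorescent probe from bacterial lipids would expect the glow to climb and level off. It can instead peak and decline, probably because mixed clusters capture and dim the probe. High doses then understate binding.

A greasy antibiotic peptide can behave similarly in agar wells, clearing bacteria at a modest dose and leaving no clear zone at a large one. Nobody knows why. The shared lesson is that a weak response from plentiful material may be misleading.

**Exercise.**

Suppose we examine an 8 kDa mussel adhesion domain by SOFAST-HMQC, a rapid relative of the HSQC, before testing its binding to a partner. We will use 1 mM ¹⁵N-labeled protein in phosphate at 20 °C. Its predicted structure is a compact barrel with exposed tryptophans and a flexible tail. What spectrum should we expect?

**Solution.** An oily surface at high concentration invites self-association, which can remove material from view. The barrel's signals correspond to the lost glow or zone, although here the physics is known: big assemblies tumble slowly, broadening rigid residues away. If this domain aggregates, expect mainly tail peaks at 7.8–8.5 ppm, making a folded protein look like random coil.

Check that suspicion before diagnosing disorder. Record again near 20 μM, raising CHAPS in steps to about 10 mM, and look for new dispersed peaks. Unlike the other assays, NMR needs a much longer acquisition to reveal the recovery. The detergent might itself hinder binding, so also observe the ¹⁵N-labeled partner without it, adding a slight excess of unlabeled domain and following both intensities and shifts.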